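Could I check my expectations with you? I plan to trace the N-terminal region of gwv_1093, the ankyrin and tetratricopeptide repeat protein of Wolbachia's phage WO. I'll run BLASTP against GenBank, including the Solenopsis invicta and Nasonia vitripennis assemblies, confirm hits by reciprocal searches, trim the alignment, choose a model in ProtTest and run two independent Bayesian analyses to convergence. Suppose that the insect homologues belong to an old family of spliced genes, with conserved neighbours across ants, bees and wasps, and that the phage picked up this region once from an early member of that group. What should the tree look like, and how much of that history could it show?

A single transfer from an old insect family makes the phage sequence a branch of that family's tree. The insect copies should broadly follow hymenopteran relationships, allowing for duplications and losses, while all phage copies descend from one attachment point.

One concern is that Wolbachia DNA misassembled into an insect genome could masquerade as a homologue, particularly since Nasonia and some fire ants carry Wolbachia. Reciprocal searches would not exclude this. To overturn the interpretation, however, contamination would have to produce spliced genes beside the same insect neighbours in independently assembled ants, bees and wasps. That is implausible. An individual contaminant would probably be nearly identical to a Wolbachia sequence and sit on a short or bacterial-looking scaffold, making it easy to recognise.

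The more realistic limit is the signal remaining in one trimmed region after an ancient transfer. The phage branch may be long, and the early insect branches short, so its attachment could readily shift by a few nodes. Convergence shows that the runs agree under the chosen model, without guaranteeing that placement. This could obscure the precise donor, but is much less likely to erase the affinity with the insect family.

Expect the phage sequence, or a single clade of phage sequences, to attach deep within the hymenopteran homologues, or as their sister if the donor diverged before the sampled lineages split. Shallow groups should be better supported than the backbone. Supported nesting, rooted with suitable outside homologues, would favour insect-to-phage transfer, whereas a sister position alone would leave direction open. In either case, the family's age, introns and conserved neighbours, set against a narrow phage distribution, support an insect origin. The analysis can thus show the relationship and be consistent with one acquisition, but probably cannot identify the donor species, exact date or route, or explain the origin of the protein's other repeats.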